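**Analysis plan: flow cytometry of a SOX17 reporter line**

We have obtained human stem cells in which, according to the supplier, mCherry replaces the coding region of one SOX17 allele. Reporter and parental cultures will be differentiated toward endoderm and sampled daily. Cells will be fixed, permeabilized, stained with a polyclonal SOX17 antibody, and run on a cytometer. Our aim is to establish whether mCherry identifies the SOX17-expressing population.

The double-positive gate will be interpreted only after we know what the antibody binds. A leftover SOX17 fragment fused to mCherry could generate both signals from one molecule, and ordinary cytometry cannot show where staining lies within a cell.

1. We will image both lines in single confocal planes, at normal and higher gain. Cytoplasmic SOX17 staining that follows mCherry will raise suspicion.
2. We will sequence from the 5′ untranslated region into mCherry, translate the junction, and compare retained residues with the immunogen.
3. Any fusion will be expressed in SOX17-negative cells and stained, alongside plain mCherry.
4. If it is recognized, we will exclude the overlap and use CXCR4 as an independent marker. With X denoting SOX17 in parental cells or mCherry in reporter cells, we will calculate composition as N(X+ and CXCR4+)/N(X+) and coverage as N(X+ and CXCR4+)/N(CXCR4+). Matching fractions as SOX17 switches on will support agreement at the population level only.

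If the reporter lacks the antibody's epitopes and staining matches the parental pattern, we will use the double-positive gate directly.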